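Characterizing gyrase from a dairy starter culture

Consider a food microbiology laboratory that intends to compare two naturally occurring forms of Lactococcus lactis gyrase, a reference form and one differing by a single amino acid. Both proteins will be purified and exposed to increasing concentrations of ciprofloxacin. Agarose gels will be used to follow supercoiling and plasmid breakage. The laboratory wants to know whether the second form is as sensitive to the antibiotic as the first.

A cleavage curve has both a position and a height, and the comparison needs both. The position, CC50, is the concentration giving half of that enzyme's own maximum. It can stay put while the maximum shrinks. The supercoiling IC50 cannot reveal the shrinkage, as it describes catalytic inhibition.

In E. coli gyrase, a variant resistant to gepotidacin shows no increase in either midpoint despite a severe loss of cleavage. With ciprofloxacin it likewise retains a low IC50 and cleaves less. Whether other species follow this pattern is not established, so the Lactococcus enzymes should have their curve heights measured directly.

Titrate equal concentrations of the two enzymes to saturation, including reactions without antibiotic. Quantify linear plasmid, the product of double-stranded cleavage, and calculate for each enzyme:

Net plateau (%) = 100 × (linear DNA at saturation − linear DNA without drug) / input DNA.

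Tabulate this beside IC50 and CC50, and draw both curves on a common percentage-of-input axis. A collapsed plateau counts as evidence for resistance. Classify the second form as sensitive only when its potency and net plateau both approach those of the reference.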